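Read "uncoupling mutation" on a β2 adrenergic receptor construct, and you might sketch a flat dose-response curve. In fact, overexpressing cells can give over half the normal calcium response. Abundant expression and downstream amplification probably make a little surface receptor go a long way. In general, a small remainder times a large multiplier need not be small.

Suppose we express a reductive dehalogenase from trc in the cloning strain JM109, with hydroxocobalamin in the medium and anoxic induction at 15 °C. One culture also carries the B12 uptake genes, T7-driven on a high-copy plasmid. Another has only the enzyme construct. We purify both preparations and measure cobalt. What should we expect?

"No difference, because JM109 lacks T7 polymerase" is the flat curve again. The undriven promoter corresponds to the mutant receptor, and copy number provides the multiplier. So I would suspect more cobalt with the helper, and anyone discarding it as useless might be giving up active enzyme.

What we know comes from DH5α, and is thin. There, this kind of helper can roughly double cobalt loading and activity, probably through background transcription. Separately, trc in DH5α can substantially outperform BL21(DE3) even with native uptake, so make it your starting system and benchmark. To settle the matter for JM109, add an empty-vector culture, give every culture 1 µM hydroxocobalamin, and compare both moles of cobalt per mole of enzyme and product per amount of cells.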